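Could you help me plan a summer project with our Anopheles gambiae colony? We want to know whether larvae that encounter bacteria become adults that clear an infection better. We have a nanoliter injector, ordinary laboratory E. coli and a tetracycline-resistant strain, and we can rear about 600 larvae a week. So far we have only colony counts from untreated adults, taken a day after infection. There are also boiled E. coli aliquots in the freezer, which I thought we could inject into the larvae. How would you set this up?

Make live E. coli your main treatment. Dead cells avoid carrying an infection through metamorphosis, but they can leave adults essentially unprotected, so your aliquots could give you a misleading negative. With live cells, expect adult loads to fall by roughly 60–80%. Undegradable beads also protect, which suggests that the stimulus has to persist.

1. Confirm that your ordinary strain is tetracycline-sensitive. Grow it overnight in LB at 37°C, adjust to an OD600 of about 5 in LB, and load it fresh.
2. Inject 69 nL into the mesothorax of early fourth instars, aiming for about 34,000 colony-forming units. Plate every inoculum and adjust. Dose equals colonies × dilution factor × injected volume ÷ plated volume, in matching units.
3. Rear four comparison groups alongside them: untreated, sterile LB, heat-killed culture (95°C for 10 minutes), and 1 µm carboxylate-modified microspheres (0.2% solids in PBS).
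4. Challenge five-day-old adults with a similar dose of the resistant strain. Homogenize each after 24 hours and plate on tetracycline, which excludes the larval strain.
5. Keep some adults unchallenged. Count hemocytes in some, and plate others without antibiotic to measure carryover.
6. Run at least three independent trials with ten or more adults per treatment and sex. Analyze treatment, sex and their interaction, since males carry higher loads and fewer hemocytes.

The LB and heat-killed groups should resemble untreated controls. If both live cells and beads fail, check your injections before concluding anything. If bacteria persist or hemocytes are already raised without challenge, report transstadial immune activation, because strict priming requires a return to rest.

Persistence is a plausible explanation with thin evidence behind it, and your bead and heat-killed groups will help you judge it in your colony. Keep your claim to clearance, since survival may not improve and susceptibility to rodent malaria can rise.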